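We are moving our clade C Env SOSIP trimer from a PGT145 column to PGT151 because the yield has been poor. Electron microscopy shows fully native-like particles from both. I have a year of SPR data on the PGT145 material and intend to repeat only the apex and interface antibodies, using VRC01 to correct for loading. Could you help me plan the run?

Poor yields of well-folded trimer can arise when a column accepts only certain glycoforms, and those molecules can differ at distant epitopes too. VRC01 therefore cannot serve as your loading control. Split one supernatant across PGT145, PGT151 and the less selective 2G12, then size-purify identically. Match the captured trimer responses and measure every major epitope cluster. Provisionally expect more VRC01 and PGT121 binding after leaving PGT145. That direction rests on one genotype, so let your run establish its sign and size. Your historical material may be the biased preparation.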